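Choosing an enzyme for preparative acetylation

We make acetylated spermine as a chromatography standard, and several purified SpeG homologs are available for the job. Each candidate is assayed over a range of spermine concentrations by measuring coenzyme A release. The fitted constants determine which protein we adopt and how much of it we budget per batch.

1. Keep spermine in every enzyme dilution (4 mM in storage, 0.4 mM at 40×), because allosteric binding apparently primes SpeG. Starting with spermine-free protein can understate efficiency around a thousandfold, eliminating good candidates.
2. Pre-incubate at each assay concentration, counting 10 µM final carryover. Extend the time until rates stabilize, since the requirement is unknown.
3. Initiate with acetyl-CoA so that priming precedes turnover.
4. Run matched unprimed controls, because not every homolog need benefit.
5. Investigate sigmoidal spermine curves before ranking candidates or sizing batches, because they may reflect handling.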